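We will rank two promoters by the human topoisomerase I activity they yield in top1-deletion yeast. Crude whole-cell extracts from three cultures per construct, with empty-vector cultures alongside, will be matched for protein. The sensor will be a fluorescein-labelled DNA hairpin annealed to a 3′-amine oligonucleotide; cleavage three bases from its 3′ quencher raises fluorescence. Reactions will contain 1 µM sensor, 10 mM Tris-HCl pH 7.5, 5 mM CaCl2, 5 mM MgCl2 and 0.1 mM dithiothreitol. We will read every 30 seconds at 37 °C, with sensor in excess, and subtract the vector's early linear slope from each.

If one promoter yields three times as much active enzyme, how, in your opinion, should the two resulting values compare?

With sensor in excess, the early slope should be proportional to the amount of active topoisomerase I, plus any background from the extract. Background deserves a thought here, because the buffer's magnesium and calcium support nucleases, and cutting or unfolding the hairpin could also separate fluorescein from its quencher.

To distort the ranking, however, that activity would have to differ substantially between strains or consume enough sensor to slow the reaction. All the extracts come from the same top1-deletion host and are matched for protein, and there is little reason for the promoter choice to change their nuclease content much. The empty-vector slope measures this shared activity directly, so subtraction removes it. Using early linear rates with excess sensor keeps depletion small, and three cultures per construct will show the scatter.

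The design is sound for this comparison. The stronger promoter should give a vector-subtracted slope about three times that of the weaker one, within replicate error.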